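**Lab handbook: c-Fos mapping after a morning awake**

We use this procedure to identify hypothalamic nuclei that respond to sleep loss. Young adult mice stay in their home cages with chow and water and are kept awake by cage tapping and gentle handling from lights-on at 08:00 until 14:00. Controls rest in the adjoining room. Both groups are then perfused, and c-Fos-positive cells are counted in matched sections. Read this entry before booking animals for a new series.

1. **Measure weight and feeding first.** Compare each pilot mouse's final weight with its 14:00 average from two baseline days, and record intake less spillage. Sleepless mice can shed some 5% with chow present, and hunger itself induces c-Fos. Labs get differing results, including flat or more than doubled intake, so verify yours.
2. **When eating increases, match portions or clear both groups' hoppers.** Meals also activate these nuclei. Continue weighing, because extra food may not cover the cost of waking.
3. **When weight decreases, add undisturbed mice fasted from 08:00 to 14:00.** Pair-feeding alone misses the deficit. Leave water, adjust restriction until losses agree, and monitor sleep, which hunger can disrupt.
4. **Consider supplementing handled mice that lose weight.** Confirm that weight holds, and feed resting controls identically so that diet cannot explain a difference. Like weight matching, this awaits validation.
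5. **Perfuse at 14:00 without refeeding, taking blood first.** Rebound meals alter the signal. Measure corticosterone, since handling stress is still uncontrolled.
6. **Compare handled mice with both resting groups.** Favor nuclei that differ from each and still respond with supplementation, because activation shared with fasting may be metabolic.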